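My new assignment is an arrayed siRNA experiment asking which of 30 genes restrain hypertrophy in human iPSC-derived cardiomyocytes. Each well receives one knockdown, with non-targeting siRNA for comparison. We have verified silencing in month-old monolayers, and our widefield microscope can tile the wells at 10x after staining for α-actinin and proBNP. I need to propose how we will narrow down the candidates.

Most people would rank the wells by size or proBNP and validate the top few. That could discard a knockdown that quadruples NPPB mRNA, because both image readouts can miss changes of that order. Ranking by fiber area might even place endothelin-1 below untreated cells.

Instead, I will extract RNA from every knockdown and run qPCR for NPPA and NPPB. Extra non-targeting wells will get vehicle, 100 nM endothelin-1 or the weaker stimulus, 10 nM bryostatin-1, for the last 24 hours, with all wells serum-free. Taking ΔCq against averaged ACTB and 18S, I get relative expression as 2^−(ΔCq knockdown − ΔCq non-targeting).

Four independent differentiations will supply my confidence intervals. A candidate leaves the list only when both stimuli register and neither transcript's interval reaches a threshold based on variation among non-targeting wells. Equivocal candidates stay for another round.

I am borrowing this reasoning from compound treatments, so I need a pilot to choose the harvest time. The microscope earns a say in exclusions only if it consistently distinguishes bryostatin-1 from vehicle.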